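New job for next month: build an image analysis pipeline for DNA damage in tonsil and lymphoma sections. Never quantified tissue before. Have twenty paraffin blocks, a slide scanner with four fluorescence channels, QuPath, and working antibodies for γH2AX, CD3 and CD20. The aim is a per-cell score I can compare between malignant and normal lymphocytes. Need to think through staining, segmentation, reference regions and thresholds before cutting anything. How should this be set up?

I'd score mean nuclear γH2AX, normalised to resting T cells in the same section. Healthy proliferating T cells can stain strongly, so use Ki-67-low areas. This may not hold in every tissue, so check it in your pilot.

1. Pilot three blocks at 4 µm with DAPI, CD3, CD20 and far-red γH2AX, comparing pH 6 and pH 9 retrieval. Check antibody host compatibility.
2. Include tonsil, irradiated cell pellets and no-primary controls in every batch. Fix exposures below saturation.
3. Segment with StarDist in QuPath, expand 1 to 2 µm for membrane markers, and exclude ambiguous or apoptotic cells, folds and necrosis.
4. Have a pathologist outline tumour, since CD20 also marks normal B cells. Compare against germinal centres and mantle zones separately, with Ki-67 on adjacent sections, because proliferation raises γH2AX.
5. Predefine positivity, perhaps above the mantle zone's 99th percentile, and treat patients as replicates.

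Cut sections shortly before staining, as stored slides lose antigenicity.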